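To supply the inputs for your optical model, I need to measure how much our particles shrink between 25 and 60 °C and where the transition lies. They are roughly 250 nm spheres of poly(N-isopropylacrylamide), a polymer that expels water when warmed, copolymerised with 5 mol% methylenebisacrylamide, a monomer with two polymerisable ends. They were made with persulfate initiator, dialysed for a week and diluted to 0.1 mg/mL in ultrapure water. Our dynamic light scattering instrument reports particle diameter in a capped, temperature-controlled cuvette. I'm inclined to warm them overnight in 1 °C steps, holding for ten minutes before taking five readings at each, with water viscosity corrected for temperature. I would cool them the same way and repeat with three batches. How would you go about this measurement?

Warming makes these particles less hydrophilic as well as smaller, so aggregation could disguise their collapse above roughly 32–35 °C. However, persulfate leaves charged sulfate groups on the chains, and shrinking concentrates that charge. After dialysis and dilution in ultrapure water, there is almost no salt to screen it, so we can expect the particles to stay apart.

That same repulsion could alter diffusion if neighbours were close. A 250 nm sphere containing around 10–20% polymer holds about a femtogram of it, so 0.1 mg/mL gives roughly a hundred billion particles per millilitre. They sit about 2 µm apart and occupy under 0.1% of the volume. With ordinary dissolved carbon dioxide, the screening length is a few hundred nanometres at most, so any effect on apparent diameter should be small.

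The bisacrylamide crosslinks the chains, which keeps each particle intact on cooling but also limits its swelling. It reacts somewhat faster than the main monomer, leaving a denser core and softer fringe. At 5 mol%, we should still see a clear collapse, perhaps slightly broadened. That is a real property of our particles, and the hydrodynamic diameter will track it.

Temperature also changes the water, whose viscosity falls from about 0.89 to 0.47 mPa·s over our range. Uncorrected, that would mimic an almost twofold shrinkage, but we already account for it, and the cap limits evaporation. Heat crosses a few millimetres of water in a few minutes, and gels this small respond in far less than a second, so ten minutes is enough for each degree. The cooling curve will show any lag or irreversibility, while three batches will capture variation in synthesis.

We can go ahead as planned with good confidence, warming and cooling in 1 °C steps with five readings after each hold. The ratio of hydrodynamic diameters at 60 and 25 °C gives us the shrinkage, and the steepest part of each curve locates the transition.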